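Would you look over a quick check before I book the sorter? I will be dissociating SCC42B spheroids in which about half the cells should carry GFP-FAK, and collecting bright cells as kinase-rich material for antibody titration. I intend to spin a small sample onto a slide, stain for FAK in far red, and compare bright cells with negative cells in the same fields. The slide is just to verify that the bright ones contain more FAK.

Your slide will answer that. Negative cells become a misleading control when they stand in for normal behavior, as in detachment or E-cadherin assays, because GFP-FAK transfection alters them as well. Showing that bright cells hold more FAK than the cells you will discard makes no such demand, so it needs no separate reporter-only culture.

Keep the exposure constant and unsaturated, subtract background, and compare far-red intensity per cell across several fields. Once you see clearly stronger staining in the bright cells, book the sorter.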